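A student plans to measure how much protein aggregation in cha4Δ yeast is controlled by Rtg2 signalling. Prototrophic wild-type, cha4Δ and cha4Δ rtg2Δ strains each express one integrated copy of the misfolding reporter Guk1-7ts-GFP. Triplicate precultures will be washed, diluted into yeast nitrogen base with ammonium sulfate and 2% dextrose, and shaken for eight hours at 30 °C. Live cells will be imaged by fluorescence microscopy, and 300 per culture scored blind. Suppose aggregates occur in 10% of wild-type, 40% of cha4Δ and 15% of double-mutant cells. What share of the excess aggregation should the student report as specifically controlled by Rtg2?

The arithmetic tempts me: the excess is 30 percentage points, and deleting RTG2 removes 25, or about 83%. But visible aggregates reflect a balance between making misfolded reporter and clearing it. A cell that makes little new protein can have few foci whatever caused them originally, so I need to know whether the double mutant grows in this medium.

A slight growth defect wouldn't explain a fall from 40% to 15%, but here I expect a substantial one. On glucose, yeast relies on Rtg2 signalling to express the early citric acid cycle enzymes that supply α-ketoglutarate, which it needs to make glutamate from ammonium. Cells lacking RTG2 therefore characteristically need glutamate, or grow poorly without it, even in an otherwise prototrophic background. This medium has none, and washing removes any carried over. Over eight hours, the other two strains should double several times while the double mutant becomes amino acid limited. Its reporter synthesis will fall, while degradation and starvation responses can clear existing material. That could plausibly account for the whole drop.

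If Rtg2 had no specific role in the cha4Δ phenotype, I could thus still see 15%. There is also no rtg2Δ single mutant to show whether baseline aggregation falls too.

I would report no share from these data, since the 83% mixes any signalling effect with glutamate starvation. The student should repeat the experiment with glutamate supplied to all strains, add rtg2Δ alone, and confirm comparable growth and reporter levels. Because glutamate itself dampens retrograde signalling, the cha4Δ excess must be measured again in that medium. If it persists, comparing the double mutant minus rtg2Δ with cha4Δ minus wild type gives a defensible estimate of the Rtg2-dependent part.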